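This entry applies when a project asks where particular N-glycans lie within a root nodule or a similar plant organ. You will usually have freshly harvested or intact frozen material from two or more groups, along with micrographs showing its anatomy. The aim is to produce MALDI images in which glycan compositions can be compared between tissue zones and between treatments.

1. **Fix for 24 hours in 10% formalin, then rinse, dehydrate, clear and embed in paraffin.** This choice matters most. Cryosectioning is quicker but can yield no glycans, possibly through protein loss or poor enzyme access.
2. Mount all groups together as 7 µm sections on a conductive slide, so that they receive identical treatment.
3. Bake, dewax and rehydrate, because wax blocks aqueous reagents.
4. Steam in citraconic buffer near pH 3 for 30 minutes to make the fixed proteins accessible.
5. **Desiccate without a water exchange.** Residual acid keeps PNGase H+ close to its optimum of pH 2.6.
6. Spray that enzyme at about 100 U/mL and incubate under humidity for two hours at 37°C. It releases the core α1,3-fucosylated glycans that PNGase F misses.
7. Add CHCA and image in positive mode to detect sodium adducts.
8. Test one section before each new project, because the evidence is narrow and outcomes elsewhere are inconsistent. Proceed when xylosylated and core-fucosylated glycans appear on the tissue and cracks remain blank.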